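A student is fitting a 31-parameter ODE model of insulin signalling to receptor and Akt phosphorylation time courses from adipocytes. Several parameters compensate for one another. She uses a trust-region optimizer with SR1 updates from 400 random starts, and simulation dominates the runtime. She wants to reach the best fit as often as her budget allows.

**Should she solve each subproblem exactly, given that the algebra is almost free?**

Usually not. Successes per gradient evaluation tend to fall, probably because exact steps chase Hessian errors, including SR1's misleading negative curvature.

**What should she do instead?**

She should minimize the quadratic model within the radius over the plane containing the gradient and Newton direction. For an indefinite Hessian, the lowest eigenvalue's eigenvector replaces the latter.

**Since findings vary, how can she check?**

She can run both from identical starts, comparing total and per-gradient counts of fits within two negative log-likelihood units of the best found.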